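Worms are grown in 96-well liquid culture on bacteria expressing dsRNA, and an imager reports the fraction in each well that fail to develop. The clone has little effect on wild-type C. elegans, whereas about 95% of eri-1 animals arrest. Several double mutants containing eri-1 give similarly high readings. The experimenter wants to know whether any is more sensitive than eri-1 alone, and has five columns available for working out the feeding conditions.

Each reading counts animals whose knockdown passed a threshold. Let f be RNAi culture volume divided by total volume after mixing with density-matched vector culture. Model the arrested fraction p as

p/(1 − p) = 19fⁿ,

where 19 is the odds on undiluted food and n measures steepness. Reaching 10% arrest requires the odds to fall 171-fold, so f = 171^(−1/n).

If animals have similar thresholds, n is large. Illustrative values of 10 and 20 give f of about 0.60 and 0.77. In either case, halving the dose leaves almost no arrest, so a twofold series misses the transition.

The five columns should therefore hold 100%, 85%, 75%, 67% and 50% RNAi culture. Enhancement can only raise p, so a low baseline suffices. Select the largest f giving roughly 5–20% arrest in eri-1, then run doubles and both singles from the same mixture, with vector-only wells for each.

Steepness is poorly documented and may differ in liquid. If the 50% column remains high, extend the series downward.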